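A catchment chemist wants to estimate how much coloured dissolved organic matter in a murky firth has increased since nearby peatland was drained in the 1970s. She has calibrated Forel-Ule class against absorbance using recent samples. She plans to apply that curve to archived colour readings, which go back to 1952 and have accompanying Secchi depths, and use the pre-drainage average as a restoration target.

The target inherits any ceiling on the old readings. Crews holding only Forel vials (1-11), without Ule's (12-21), recorded at most 11, so converted absorbance cannot exceed the class 11 value. That would understate the baseline and exaggerate the increase.

Before converting, count each year's readings of 12 or more at Secchi depths within roughly 2 m. Expect that year's turbid sample count multiplied by the corresponding share in full-scale years. Exclude whole periods showing almost none where many are expected, even without a documented equipment change. If no pre-drainage years survive, colour cannot set the target.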